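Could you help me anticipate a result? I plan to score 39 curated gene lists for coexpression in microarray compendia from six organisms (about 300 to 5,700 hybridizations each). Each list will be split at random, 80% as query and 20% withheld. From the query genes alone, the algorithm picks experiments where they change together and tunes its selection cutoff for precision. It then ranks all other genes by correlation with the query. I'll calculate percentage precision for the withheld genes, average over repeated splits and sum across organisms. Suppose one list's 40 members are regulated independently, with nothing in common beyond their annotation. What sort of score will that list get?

My first worry is that searching thousands of hybridizations will find some in which 32 unrelated query genes happen to move together, and tuning the cutoff will flatter that agreement. But the score comes from the eight withheld genes, which influence neither choice. If they are independently regulated, the selected experiments give them no advantage. Repeated splits don't leak information, provided selection and tuning start afresh each time.

I also wonder how those eight differ from the background besides list membership. Curated genes tend to be better expressed and better measured, and paralogues can cross-hybridize. Those effects wouldn't cancel on splitting. However, high precision requires withheld genes to outrank nearly all of several thousand competitors. Good measurement alone is shared with too many other genes to achieve that, and substantial sequence similarity would contradict the premise.

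I expect a low score, close to that of random 40-gene lists. Eight targets among roughly 6,000 to 20,000 genes give a baseline precision around 0.04 to 0.13% per organism. Lucky high ranks can lift the average somewhat, depending on the recall level used, and summing adds six small positive values. The total should be roughly a point or a few at most, well below that of a strongly coregulated list.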